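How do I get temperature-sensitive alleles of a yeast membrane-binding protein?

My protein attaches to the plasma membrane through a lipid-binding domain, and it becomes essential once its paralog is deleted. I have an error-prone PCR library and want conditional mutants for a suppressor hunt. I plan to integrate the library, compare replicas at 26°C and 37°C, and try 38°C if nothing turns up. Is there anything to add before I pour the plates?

Add a 35°C plate, and keep whatever fails on it even if it grows at 37°C. Your plan assumes that more heat always worsens a defect, but heat also triggers responses that may compensate. In cells lacking BOI2, some full-length boi1 mutants fail at 35°C yet grow well at 37°C. The suspected, unproven reason is that the lipid PI(4,5)P2 rises with heat and supports a weakened pleckstrin homology domain. You would discard such mutants, and 38°C cannot be trusted to recover them.

1. Put the library on a centromeric plasmid. The boi1 alleles were recovered that way and not by integration, perhaps because plasmids express slightly more. Integration does work for some genes.
2. Use a strain with both chromosomal genes deleted and a wild-type copy on a URA3 plasmid. After transformation, select for loss of that plasmid on 5-FOA at 26°C.
3. Replica plate at 26°C, 35°C and 37°C, plus 33°C if you can. Measure the shelf temperatures and score after two days.
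4. Keep every colony that grows at 26°C and fails at any warmer temperature. Hits are rare, so plan on ten thousand colonies or more.
5. Spot serial dilutions beside the parent across the whole range, and choose each allele's restrictive temperature from its own profile.
6. Confirm rescue by the wild-type gene, sequence, and rebuild each mutation on the same kind of plasmid. If the same residues keep appearing, randomizing those codons may give a few more alleles.
7. Repeat the profile whenever you change the construct.
8. Select suppressors at the verified temperature with an empty-vector control, since a warming incubator could imitate suppression.

This recovery is documented for one gene in one strain background, and ordinary 37°C screens do succeed for other genes. Keep your 37°C plate and treat the intermediate ones as cheap insurance.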